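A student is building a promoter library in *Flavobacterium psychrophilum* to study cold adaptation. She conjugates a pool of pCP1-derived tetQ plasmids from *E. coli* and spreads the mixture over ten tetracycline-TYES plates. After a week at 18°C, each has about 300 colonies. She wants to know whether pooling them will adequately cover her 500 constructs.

**1. Does she have sixfold coverage?**

Her coverage is unknown. Recipients without plasmid can produce hundreds of colonies per tetracycline-TYES plate by days 6–7, so her pool might contain no constructs.

**2. What would reveal this?**

She should run an identical mating with a plasmid-free donor. Similar counts would make her selection uninformative.

**3. How should she rebuild the library?**

She should replace tetQ with aac(6′)-aph(2″) and select on 10 µg/mL gentamicin, expecting colonies in 3–4 days and a blank control. Average coverage is then colonies × fraction confirmed by plasmid extraction / 500.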